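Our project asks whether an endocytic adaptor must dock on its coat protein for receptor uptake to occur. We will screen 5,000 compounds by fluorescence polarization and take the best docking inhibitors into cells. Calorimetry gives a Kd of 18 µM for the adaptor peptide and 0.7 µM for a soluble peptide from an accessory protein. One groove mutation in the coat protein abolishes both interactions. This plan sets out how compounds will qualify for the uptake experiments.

Compound selection will rest on displacement of the labeled accessory peptide, since the mutation suggests a shared groove. Labeled adaptor might be insoluble and would be only about 5% bound at 1 µM protein. Adding protein to compensate would make useful inhibitors look weak.

1. We will confirm tracer solubility and measure its Kd by polarization, using a construct with the groove exposed.
2. Total protein will be Kd × f/(1 − f) + f × L, where L is total tracer and the bound fraction f is 0.5. We will revalidate this in plates with DMSO.
3. Unlabeled adaptor peptide will be titrated to about 360 µM, twenty times its expected inhibition constant. Screening will begin only if polarization falls sigmoidally toward the free-tracer value. This peptide will then be every plate's positive control.
4. Compounds will be ranked by fitting the full competitive equilibrium, because IC50 overstates the inhibition constant.
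5. Only compounds that block adaptor binding in a pull-down will advance.

Adaptor-selective compounds may be missed. Hits may also block the accessory protein, so reduced uptake alone will not establish that adaptor docking is required.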